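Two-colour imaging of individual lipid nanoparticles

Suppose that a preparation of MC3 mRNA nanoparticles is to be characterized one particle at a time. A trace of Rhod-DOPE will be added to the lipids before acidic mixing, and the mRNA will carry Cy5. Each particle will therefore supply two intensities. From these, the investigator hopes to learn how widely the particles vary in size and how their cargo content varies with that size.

The calculation depends on what the lipid signal measures. Although Rhod-DOPE is a phospholipid, its fluorescence in these particles is roughly proportional to volume. This holds for 0.06 mol% dye, mixing at pH 3.0 and typical radii of 70–80 nm, with either 4.65 mol% DSPC and 0.7 mol% DMPE-PEG or 10 mol% DSPC and 0.25 mol% DMPE-PEG.

After correcting for bleed-through and any evanescent decay, and separating out cargo-poor particles, compare radii using

r₁/r₂ = (I₁/I₂)^(1/3),

where I is rhodamine intensity. The familiar square root exaggerates the spread, turning a true factor of two into about 2.8. Because Cy5-mRNA also follows volume, the cargo-to-rhodamine ratio is almost constant across sizes.

Area requires a different label. In the formulation with 0.7 mol% DMPE-PEG, replace half of that lipid with 0.35 mol% Atto-488-DMPE-PEG, whose emission follows radius squared approximately. Use this signal for quantities expressed per unit area, and use rhodamine for quantities expressed per unit volume.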